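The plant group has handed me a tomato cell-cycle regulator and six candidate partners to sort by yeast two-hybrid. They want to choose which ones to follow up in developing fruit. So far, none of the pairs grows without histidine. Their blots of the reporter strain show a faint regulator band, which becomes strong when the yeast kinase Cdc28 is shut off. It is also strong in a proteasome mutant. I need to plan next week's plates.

Those blots suggest that dividing yeast marks this tomato protein for the proteasome. All six negatives could simply reflect a missing partner. Turning down Cdc28 looks like a remedy, but colonies require that kinase, and inhibition mild enough to allow them might not save the protein. I would rather stop the last step, destruction, and leave the kinase working.

I will keep our reporter strain and change the agar. Once it cools to 55°C, it gets MG-132 to 75 µM, DMSO to 0.5% and SDS to 0.003%. I must remember the detergent, since yeast otherwise admits little of the drug. I need plasmid-selection plates and separate histidine and adenine selections, each with a twin containing just DMSO and SDS.

I will spot tenfold dilutions from an OD600 of 1, including positive and negative controls, and allow three days at 30°C. Candidates that beat the negative control only under reporter selection go on to a pull-down.

Support for this recipe is slim, and it may not carry over to a plant protein. Before discarding any candidate, I will blot to see whether MG-132 strengthens that faint band.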